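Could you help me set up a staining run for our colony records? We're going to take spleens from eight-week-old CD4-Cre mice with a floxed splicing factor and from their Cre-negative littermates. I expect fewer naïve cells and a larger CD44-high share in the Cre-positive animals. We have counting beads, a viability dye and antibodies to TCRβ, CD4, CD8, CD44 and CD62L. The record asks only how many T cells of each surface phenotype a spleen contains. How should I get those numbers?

Most people would stain a measured portion of each spleen and count it against beads, and that is the right choice here. Cells that escaped deletion can fill the CD44-high compartment in such mice, which matters when someone calls those cells mutant or says that gene loss favors memory. Your record asks only for numbers by surface phenotype, and a cell belongs in its gate whichever allele it carries.

Make a suspension from each whole spleen and note its volume. Stain a known fraction, then add a known number of beads after the last wash. Gate live, single TCRβ-positive cells, split them into CD4 and CD8, and apply identical CD44 and CD62L gates to every animal.

For each gate, cells per spleen = (cell events ÷ bead events) × beads added ÷ fraction of the spleen stained.

Give absolute numbers beside percentages, since the CD44-high share rises whenever naïve cells alone decline. Label the columns by their markers and enter each mouse's values in the record.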